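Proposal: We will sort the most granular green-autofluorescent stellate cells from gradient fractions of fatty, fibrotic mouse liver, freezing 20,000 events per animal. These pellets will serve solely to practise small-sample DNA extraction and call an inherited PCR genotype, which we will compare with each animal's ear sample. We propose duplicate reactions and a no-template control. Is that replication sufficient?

Review: The gate takes the extreme of an indirect signal, which can concentrate cells in poor condition. Among these stellate cells, the highest side scatter gives mostly opaque, probably damaged cells without discrete droplets. A study needing intact droplets would have to cap scatter, collect the medium band on a linear axis, and allow for only about half being usable.

That enrichment may well occur here, but it matters only if the answer depends on which cells are collected. An inherited genotype is the same in an opaque cell as in an intact one, so no shift in their proportions changes which alleles the mouse carries.

Keep the gate as written. Duplicate reactions are adequate for this purpose. Run them with the blank and the ear DNA, and accept calls that agree.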